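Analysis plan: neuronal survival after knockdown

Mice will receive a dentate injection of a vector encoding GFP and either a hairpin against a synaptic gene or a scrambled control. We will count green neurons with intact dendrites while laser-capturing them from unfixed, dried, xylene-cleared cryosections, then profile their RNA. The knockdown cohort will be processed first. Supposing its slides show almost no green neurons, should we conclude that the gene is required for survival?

Fresh-frozen mouse brain loses detectable soluble GFP when sections are air-dried and passed through ethanol and xylene. Empty fields would be expected even if every transduced neuron had survived, and the scrambled controls would be dark too. We will draw no survival conclusion from such slides.

Because selection depends on dendrites, both vectors will instead encode eNpHR3.0-YFP. This transmembrane fusion, like ChR2-YFP, continues to outline granule cell somata and dendrites after processing. We will aim for roughly 10% labeling. Immediately before capture, 10–12 µm sections on glass will receive five minutes of air-drying, 30 seconds each in 75%, 95% and 100% ethanol, and one minute in xylene. The pump could itself influence transcripts, so expression contrasts will be made only between groups carrying it.

Fresh embedding with sections kept frozen until rapid dehydration can preserve diffuse somatic EGFP, but we will not depend on it for a dendritic criterion.

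Survival will be assessed separately by cell counts in paraformaldehyde-perfused animals from both groups. If perfused controls are dark, we will troubleshoot expression and imaging. Otherwise, we will base the survival conclusion on those counts.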